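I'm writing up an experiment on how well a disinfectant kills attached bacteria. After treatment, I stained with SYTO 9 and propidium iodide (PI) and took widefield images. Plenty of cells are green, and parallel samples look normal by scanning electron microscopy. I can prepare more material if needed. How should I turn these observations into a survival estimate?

Spend your effort on the green cells. Some may be damaged cells that have apparently lost their nucleic acids. These stay PI-negative but hold SYTO 9 at their periphery, where PI does not dislodge it, and at widefield resolution they resemble survivors. Electron microscopy cannot settle this, because even PI-positive cells often look normal.

1. For now, present green as a ceiling on survival and red as a floor on damage.
2. Prepare fresh treated, untreated and killed samples for structured illumination. Experience with these rims differs among groups, so establish whether your system has them.
3. Inspect the channels separately. Tally green interiors lacking PI as I, all red interiors as R, and empty green rings as H.
4. Report I/(I+R+H) as the intact fraction. Accepting rings as live multiplies it by 1+H/I, doubling it if half the green cells are hollow.
5. Look for red coats on green cells. Widespread extracellular staining of this kind invalidates the limits in step 1.
6. Count colonies, since an intact cell may still be unable to grow.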